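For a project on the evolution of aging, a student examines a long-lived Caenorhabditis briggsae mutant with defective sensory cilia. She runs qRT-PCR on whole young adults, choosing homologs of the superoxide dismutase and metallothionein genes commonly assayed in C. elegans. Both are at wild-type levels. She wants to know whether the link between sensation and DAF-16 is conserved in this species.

1. Both markers represent induced targets. Why does that matter?

C. elegans daf-10 mutants need DAF-16 for longevity without inducing sod-3 or mtl-1 as young adults. Mainly, repressed targets fall, which her panel would miss.

2. What should she add?

She should measure homologs of repressed targets such as dod-24 and dod-17, averaging −ΔΔCt separately for each direction. These markers need validation in C. briggsae.

3. Should she exclude genes with additional regulators?

No, that could discard the signal. She should test whether their fall, and the longevity, shrink in a daf-16 null background.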